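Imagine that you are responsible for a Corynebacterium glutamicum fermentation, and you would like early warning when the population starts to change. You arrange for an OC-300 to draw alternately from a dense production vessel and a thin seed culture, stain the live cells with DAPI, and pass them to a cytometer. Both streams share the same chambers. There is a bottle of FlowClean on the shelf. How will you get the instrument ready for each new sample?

Most of you would connect the bottle as it comes and trust a couple of rinses to remove it. But on this sampler, live Kocuria rhizophila has a slightly different DAPI fingerprint after neat cleaner, or even 10% cleaner, despite two water rinses. My own view is that a few droplets stay behind and their protease works on the incoming cells. Nor do you reliably get a cleaner instrument. For certain species, the neat product leaves as much behind as water does.

At 1%, the fingerprint change is gone, and the cleaning is about as good as at 10%. So begin there. Add 5 mL of FlowClean to 495 mL of ultrapure water. After every measurement, drive that through all the ports, chambers and syringes, and then send ultrapure water along the same route twice.

Now, Corynebacterium is not Kocuria, and you need to see how your own organism responds. Divide one culture into portions. Run a water blank to get your background. Then run sample, blank, sample, blank, for a few pairs, washing only with water. Do the same with 1% cleaner, and again with whatever strength you would otherwise have used. For each blank, take away the background concentration and divide by the concentration of the sample just before it. That gives you carryover. Then lay the fingerprints over those from the water series and look for movement.

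Don't expect zero carryover. Relative to water, the dilute wash removes at least half of it for some species and hardly any for others, and something like 1–4% remains. If your production sample enters the chamber ten times as concentrated as your seed sample, 2% carryover adds one stray cell for every five that belong there. Do that sum before announcing a new subpopulation.

When the 1% fingerprints sit on top of the water ones, and its carryover is about as low as any, put the fermentation on the 1% wash.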